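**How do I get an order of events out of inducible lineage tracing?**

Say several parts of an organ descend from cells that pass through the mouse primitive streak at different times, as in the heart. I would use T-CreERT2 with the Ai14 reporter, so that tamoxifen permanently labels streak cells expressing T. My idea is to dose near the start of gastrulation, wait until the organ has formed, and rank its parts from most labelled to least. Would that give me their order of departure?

**Best answer**

Give separate litters their dose at progressively later times, and rank tissues by when they stop being labelled. A cohort that has left the streak and shut off the driver escapes a later dose, so the first tissue to lose label comes from the first cells out.

Ranking by amount gets the heart the wrong way round. In T-CreERT2; Ai14 mice dosed at embryonic day 6 plus 8 hours (E6+8h), about one ventricular muscle cell in three is marked, compared with most atrial and outflow tract muscle cells. Yet ventricular progenitors leave first. The drug also works for at least a day, so the time of dosing is only the start of the labelling window.

For the heart, proceed as follows.

1. Limit mating to two hours and call that E0.

2. Assign different mothers to E6+8h, E6+21h, E7, E7+7h and E7+11h. Gavage each once with 0.08 mg tamoxifen per unit body weight, which I take to mean per gram.

3. Give another mother vehicle alone. If her embryos show label, sort out that leakiness before interpreting the rest.

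4. Stage parallel litters by morphology at each dosing time. You will find several stages at any one age.

5. Harvest at E12.5 and divide labelled muscle by total muscle in each region.

6. Follow each region across the dosing times. The ventricles are largely spared at E7+7h and completely spared at E7+11h. Atria and outflow tract retain label at that last time, though their average coverage is a fifth or less.

None of these groups labels the early cohort alone. The order comes from comparing them.

Whether other organs or drivers share the heart's bias is unsettled. For those, first give your intended early dose to two or three litters and vehicle to one, then score early- and late-derived tissues once both exist. Keep the protocol if only early tissue is marked. If late tissue is marked too, move to successively later doses.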